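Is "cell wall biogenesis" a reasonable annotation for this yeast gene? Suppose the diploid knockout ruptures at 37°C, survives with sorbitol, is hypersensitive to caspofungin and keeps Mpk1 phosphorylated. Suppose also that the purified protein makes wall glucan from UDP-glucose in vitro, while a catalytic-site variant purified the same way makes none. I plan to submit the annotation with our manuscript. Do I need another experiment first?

Best answer: No, you have enough. Extra work is needed when the assignment rests on those knockout phenotypes alone, because an S288c diploid without RGC1 and RGC2 gets the same ones from holding on to glycerol. In that situation you would measure glycerol and Zymolyase lysis before naming a function. Your purified protein, however, synthesizes a wall polymer, and the inactive variant ties that activity to the protein itself. No glycerol level inside the knockout could change this evidence. Submit the annotation, citing the enzyme activity as its basis and the phenotypes as support.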